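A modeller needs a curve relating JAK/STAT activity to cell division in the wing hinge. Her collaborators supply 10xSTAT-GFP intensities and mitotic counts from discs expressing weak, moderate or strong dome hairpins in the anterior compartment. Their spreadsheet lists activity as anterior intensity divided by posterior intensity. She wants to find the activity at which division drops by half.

The threshold depends on the activity axis, so derive that first. Let normal background-subtracted intensities be A₀ and P₀. Knockdown leaves an anterior fraction f, giving A = fA₀.

Because signalling restricts expression of the ligand Unpaired, knockdown also increases its production. Ligand spreads to responsive posterior cells, giving P = gP₀, with g above one. Hence:

A/P = (f/g)(A₀/P₀).

Even after correction for normal asymmetry, the spreadsheet yields f/g. This understates activity and places the threshold too low. No established value of g exists, and it may differ between hairpins.

Therefore measure A₀ and P₀ in separate, stage-matched control discs imaged identically. Calculate f = A/A₀ and g = P/P₀ for every hairpin. Plot anterior mitotic index, divided by the control anterior index, against f, and read off where it crosses 0.5. Posterior counts cannot represent normal division, since the extra signal can even change cell fate there.

For new crosses, prefer dominant-negative Dome. It traps ligand and should keep g near one, although f may fall less.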